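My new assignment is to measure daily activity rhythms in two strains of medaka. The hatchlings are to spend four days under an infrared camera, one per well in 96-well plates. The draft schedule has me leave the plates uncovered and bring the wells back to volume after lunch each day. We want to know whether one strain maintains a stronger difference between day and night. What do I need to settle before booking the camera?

I need to settle how the wells are kept. Zebrafish larvae in open, daily refilled wells show weaker, shorter-lived behavior than those in plates closed with adhesive film. If medaka respond similarly, I could mistake a fading response to their housing for a weak rhythm.

Film does zebrafish no noticeable harm from day 4 through day 7, but I have a different fish and a longer run. My hatchlings might need more oxygen than a sealed well supplies, and they might gain nothing from it.

So my first booking will be a comparison. For each strain, I will divide one batch of siblings between open wells with daily refills and wells under optical adhesive film with none. Both groups will be recorded together for the full four days, with regular checks for distress. I will load extra sealed wells and exclude any that trap bubbles. Then I will compare survival, activity on the last day and day/night contrast, and tally the exclusions.

If both strains do at least as well sealed and I can afford the excluded wells, I will use film for both. If not, I will keep the refill schedule.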